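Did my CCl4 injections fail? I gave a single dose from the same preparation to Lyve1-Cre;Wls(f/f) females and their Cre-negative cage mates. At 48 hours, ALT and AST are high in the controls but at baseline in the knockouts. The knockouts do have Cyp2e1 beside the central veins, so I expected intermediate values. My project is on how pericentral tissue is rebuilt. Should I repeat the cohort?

ALT and AST leak from hepatocytes damaged when Cyp2e1 activates CCl4. Endothelial Wnts maintain that pericentral metabolism, and mice already lacking endothelial Wls can show no detectable injury. Their remaining positive cells may activate too little CCl4, although that explanation is untested. Your controls suggest the injections worked.

Look for necrosis, using vehicle-treated knockouts as the baseline. This protection has been examined in few animals, so a small pilot with an earlier bleed is worthwhile. Make the same checks in any new line, because weakened pericentral markers can also accompany partial or full injury.

Repeating this cohort will not reveal rebuilding if nothing is destroyed. Switch to Cdh5-CreERT2;Wls(f/f), administer CCl4 on day 0, and then give tamoxifen daily for three days. Treat Cre-only mice identically, and keep groups of both genotypes without CCl4. Once day 2 enzymes and follow-up histology show comparable damage, stain for glutamine synthetase, Cyp2e1 and E-cadherin around days 5, 7 and 15. Expect controls to be nearly restored within a week, while mutant zonation stays abnormal.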